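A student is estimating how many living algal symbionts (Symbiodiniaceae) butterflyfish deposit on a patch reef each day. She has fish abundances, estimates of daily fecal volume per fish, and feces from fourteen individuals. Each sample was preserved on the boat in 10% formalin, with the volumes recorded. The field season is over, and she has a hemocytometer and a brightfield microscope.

**1. Which cells belong in her estimate?**

She needs those that exclude trypan blue. Symbionts that entered 10% formalin alive reportedly remain golden-brown in this dye, whereas those already dead turn blue. Counting every intact cell would probably inflate deposition, since dead cells can keep their shape.

**2. How does she get from vials to daily deposition?**

She briefly homogenizes each sample, filters it through 120 and 20 µm mesh, and mixes three parts filtrate with two parts 0.4% trypan blue. After five minutes, she counts brown symbionts, averaging eight counts. Multiplying their chamber concentration by the combined fixative and stain dilution gives live density. Daily deposition equals mean live density across fish, including zeros, × daily fecal volume per fish × number of fish.

**3. What must she check before trusting the total?**

Evidence for staining after fixation is limited, so she should fix healthy cells, heat-killed cells and known mixtures, store them comparably, and confirm that they score correctly. Even then, her total does not establish how many deposited cells can divide.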